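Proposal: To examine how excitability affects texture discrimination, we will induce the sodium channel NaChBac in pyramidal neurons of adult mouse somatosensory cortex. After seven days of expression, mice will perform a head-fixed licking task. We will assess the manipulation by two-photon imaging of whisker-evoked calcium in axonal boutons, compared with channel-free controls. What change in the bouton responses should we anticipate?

Review: This assessment assumes that its signal has a single cause. Where another cause can compensate, a large loss may register as no change. A drug that destroys a protein through two enzymes can remain fully potent when redesigned to use only one, probably because more of it accumulates inside cells.

Bouton calcium could similarly be sustained by slow channel-driven depolarisations while spikes decline, so it could overstate firing. I cannot predict the direction in mouse cortex, since NaChBac excites some neurons. In Drosophila Kenyon cells, however, several days of expression leaves axonal and dendritic calcium normal and spiking almost absent, probably through such compensation. Normal bouton responses would therefore not establish that your cells fire normally.

Add somatic whole-cell recordings in vivo on day seven, starting with about ten cells per group and inducing controls identically. Scale one-second current steps to make controls fire reliably, then compare spike rate against current, excluding prolonged plateaus. Successful activation should raise the curve, and suppression should lower it. If patching is out of reach, average responses across all cell bodies, noting that this substitute rests on evidence from flies.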